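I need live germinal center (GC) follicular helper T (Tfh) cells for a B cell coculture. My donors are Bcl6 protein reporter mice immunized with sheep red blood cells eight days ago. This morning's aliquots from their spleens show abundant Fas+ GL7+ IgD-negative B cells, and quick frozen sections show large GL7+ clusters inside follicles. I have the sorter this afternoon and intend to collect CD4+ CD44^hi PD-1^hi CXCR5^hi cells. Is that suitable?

Cells reach that gate both after early priming, with intermediate Bcl6, and during B cell-dependent maturation, with much more. This confuses identification when tissue is taken before GCs develop. Your spleens already contain established GCs, so your planned sort is suitable.

Exclude dead cells, B cells and doublets, collect your chosen gate into cold medium, and check purity before plating. Evidence on Bcl6 levels varies across labs, so glance at the reporter during setup to verify that your cells outshine those with intermediate PD-1 and CXCR5.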